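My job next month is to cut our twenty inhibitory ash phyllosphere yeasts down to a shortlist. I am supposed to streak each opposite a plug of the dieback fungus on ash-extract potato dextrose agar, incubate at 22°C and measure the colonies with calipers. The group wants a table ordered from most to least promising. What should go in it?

A quick table sorted by size could crown a yeast that leaves the fungus fully viable, while burying middling inhibitors that prevent regrowth. I need a second column: growth of uniform plugs after a fortnight on fresh medium, as a percentage of untreated controls. A blank plate shows only that nothing grew, so I'll stain the pathogen's hyphae for viability before writing "killed." Recovery differs between strains, and harmless neighbors shrink colonies too. I'll tabulate both columns for two strains, with a non-antagonistic isolate as the reference row.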